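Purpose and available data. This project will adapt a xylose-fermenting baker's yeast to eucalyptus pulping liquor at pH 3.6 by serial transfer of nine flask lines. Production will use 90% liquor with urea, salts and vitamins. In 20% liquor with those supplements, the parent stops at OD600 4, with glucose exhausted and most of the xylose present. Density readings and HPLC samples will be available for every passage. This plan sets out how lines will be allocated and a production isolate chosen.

Assign six lines to 10 g/L yeast extract and three to production supplements, restart all passages at OD600 0.1 or less, and judge the final isolates in production medium. Using production supplements throughout risks yielding tolerant strains that leave xylose, because growth can end before this last substrate confers any advantage. Small inocula prevent cell density from masking poor tolerance.

At each transfer, we will record lag, plateau density and residual xylose. Any line that repeatedly plateaus low with xylose remaining will be branched into extract. Liquor strength will rise once lag and density cease improving.

The primary endpoint will be residual xylose in 90% liquor with urea, salts and vitamins, measured for several isolates per line. Final biomass will rank second, and lag will only break ties. Neither growth with extract nor growth on clean xylose will qualify a candidate, since neither guarantees performance in the process.

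The allocation is a judgement based on limited evidence. We will report outcomes by regime, treating lines as replicates, and will not attribute differences specifically to nitrogen.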